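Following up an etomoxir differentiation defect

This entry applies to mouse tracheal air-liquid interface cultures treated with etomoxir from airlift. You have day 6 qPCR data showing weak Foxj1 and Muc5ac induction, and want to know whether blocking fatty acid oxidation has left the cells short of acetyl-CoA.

Acetate or citrate alone (5 mM, pH adjusted) can block differentiation, possibly through feedback on fatty acid oxidation.

1. Score supplement-only inserts before measuring metabolites, because suppression can hide rescue despite acetyl-CoA delivery.
2. If markers fall, titrate down, because rescue needs a harmless dose.
3. Separately inhibit SLC25A1 and ATP citrate lyase without etomoxir, because a cytosolic shortage predicts reduced ciliation.
4. Before accepting a null, confirm reduced histone acetylation and try knockdown or BMS-303141, because depletion can fail.

Labs' results differ, so verify these effects in your cultures.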